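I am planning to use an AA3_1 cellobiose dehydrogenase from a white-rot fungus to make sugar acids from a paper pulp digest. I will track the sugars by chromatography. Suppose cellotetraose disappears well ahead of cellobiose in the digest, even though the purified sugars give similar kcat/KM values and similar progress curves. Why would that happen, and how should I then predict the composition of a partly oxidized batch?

That pattern occurs with the related enzyme TmXdhA, which favors longer chains in mixtures more than its constants predict. It is established for linear chains of two to four residues of the same sugar, so your enzyme and digest need their own test.

The reason is unknown. The aldonic acids might inhibit the enzyme, but that is untested. The sugars might also be competing normally, with imprecise constants and near saturation hiding the preference when each is assayed alone.

Mix cellobiose and cellotetraose equally under your process conditions, in triplicate, and stop near half conversion. Include a control without dehydrogenase, and react cellotetraose alone to see whether hydrolysis is removing it. Obtain each fractional conversion, f, by calibrated chromatography and calculate ln(1−f_long)/ln(1−f_short).

If there is no hydrolysis and this differs from the kcat/KM ratio beyond both errors, the constants fail to predict the pair, though you will not have learned why. Tight agreement supports using them for that pair under those conditions. For the digest itself, follow every sugar and acid through partial conversion, and set the batch time from those curves.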